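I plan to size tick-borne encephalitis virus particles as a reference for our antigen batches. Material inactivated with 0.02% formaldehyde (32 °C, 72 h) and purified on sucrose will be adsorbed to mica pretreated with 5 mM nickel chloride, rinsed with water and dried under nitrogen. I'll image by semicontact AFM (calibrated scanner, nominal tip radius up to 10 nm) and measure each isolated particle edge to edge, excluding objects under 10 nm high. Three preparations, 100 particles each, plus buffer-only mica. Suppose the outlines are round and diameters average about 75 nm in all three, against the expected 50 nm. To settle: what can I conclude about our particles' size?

An AFM outline records where the probe first meets an object, so it combines the shapes of particle and tip. Scanner calibration corrects distances across the image but does not remove this broadening. To explain the result, it would need to add about 12 nm on each side.

For a 25 nm radius sphere and a 10 nm radius tip, the simple two-sphere model gives an apparent width of four times the square root of the product of the radii, or about 63 nm. That understates the effect here, because the particle is tall enough to touch the probe's sloping flanks. Assuming a half-angle of 10 to 20 degrees gives roughly 75 to 85 nm at the base. An ordinary 50 nm particle could therefore produce the entire excess. Round outlines and agreement among three preparations are expected with this bias, while blank mica and the height cutoff cannot reveal it.

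Adsorption and drying add a second uncertainty. Even after formaldehyde treatment, an enveloped particle can flatten and spread, potentially changing its dimensions by many nanometres. Correcting for the tip would thus recover only the dried footprint, and height, although largely free of tip broadening, would probably underestimate the diameter in solution.

The supported conclusion is that the three preparations have a consistent apparent width of about 75 nm under these imaging conditions. This is compatible with normal 50 nm virions and does not establish enlargement, so 75 nm should not be adopted as their true diameter. Heights from the existing scans and rigid 50 nm standards imaged with the same tip would help separate flattening from broadening. The reference diameter is best obtained by cryo-electron microscopy of the same inactivated material.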